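Dear colleague,

A formulator naturally assumes that putting more drug into a gel film will get more out. With amorphous particles of a barely soluble drug in a long-lasting gel, the amount released can actually drop, probably because drug precipitates before escaping. When a substance readily comes out of solution, its performance at low loading is a poor guide to high loading. I thought of this on reading your proposal.

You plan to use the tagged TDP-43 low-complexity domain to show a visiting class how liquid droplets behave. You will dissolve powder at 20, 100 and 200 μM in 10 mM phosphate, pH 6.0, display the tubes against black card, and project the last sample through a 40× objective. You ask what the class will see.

Your display also counts on a clumping substance doing more at each step, although such a response can turn downward. Protein replaces the drug, and cloudiness and fusion replace release. The mechanism here is unproven and may be quite different.

On the limited evidence for this domain, expect the middle tube to be cloudiest and the two ends to look similar. The weakest sample should fuse occasionally, the middle should give tiny droplets that only stick, and your projected sample should show no evident fusion. The class might decide that it scarcely condenses at all.

In fact it is far above saturation, where extra protein hinders droplet growth and lowers turbidity. For the projection, make a fresh 40 μM sample, within the narrow fusion window, and rehearse with all tubes at matched pH. Then let the class dilute the 200 μM tube with an equal volume of buffer and watch for several minutes, as it should grow cloudier.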